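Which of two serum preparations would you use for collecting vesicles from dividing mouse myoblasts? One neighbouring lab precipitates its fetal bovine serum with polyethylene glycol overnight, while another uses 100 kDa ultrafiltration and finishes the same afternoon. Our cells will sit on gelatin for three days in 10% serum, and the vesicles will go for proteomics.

Your sample depends on keeping cells in a particular state, using a supplement from which you are subtracting material. Methods that remove a contaminant equally well can differ greatly in what they spare.

Both of these clear most particles, but precipitation leaves about half the protein and ultrafiltration about an eighth. The latter can slow stem cells without killing them, even at 10%. Myoblasts tend to differentiate when growth factors run short, so I suspect you could profile the wrong cell state.

I would precipitate. Use a final 10% PEG 6000 overnight at 4°C, spin at 1,500 × g for half an hour, and sterile-filter the supernatant. Preserved growth is known only for one stem cell type at 5%, so pilot your own concentration first. Compare three-day counts and myotube formation with untreated serum at matched strength, with and without added PEG.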